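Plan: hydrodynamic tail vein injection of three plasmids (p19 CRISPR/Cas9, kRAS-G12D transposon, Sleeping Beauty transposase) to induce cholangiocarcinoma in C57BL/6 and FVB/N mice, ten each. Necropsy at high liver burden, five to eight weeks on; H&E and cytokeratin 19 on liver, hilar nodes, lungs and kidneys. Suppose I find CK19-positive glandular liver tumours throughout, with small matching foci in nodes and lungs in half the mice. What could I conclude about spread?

If you called these foci metastases and were wrong, the step your stains could not check would be delivery. The bolus passes through the heart and lungs, Kras can drive lung adenocarcinoma, and lung epithelium also expresses CK19, so an independent lung primary could look like a deposit.

For that to explain your result, lung cells would have to take up the transposon and transposase, integrate the oncogene and form matching glands within eight weeks in half the mice. Hydrodynamic delivery depends on pressure forcing DNA through fenestrated liver sinusoids, and expression elsewhere is typically orders of magnitude lower. An occasional lung primary is possible, but this frequency is implausible. Nor would it explain the hilar nodes, which have no resident epithelium to transform. Direct extension from a bulky liver could mimic nodal spread, but your H&E should distinguish that from discrete deposits inside the capsule.

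You could reasonably conclude that the liver tumours metastasise to regional nodes and lung, with detectable spread in about half the mice at high burden. Treat that as a minimum, since sections miss small foci, and report each strain with its necropsy times. TTF-1 staining would settle any lung focus that looks alveolar or papillary.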